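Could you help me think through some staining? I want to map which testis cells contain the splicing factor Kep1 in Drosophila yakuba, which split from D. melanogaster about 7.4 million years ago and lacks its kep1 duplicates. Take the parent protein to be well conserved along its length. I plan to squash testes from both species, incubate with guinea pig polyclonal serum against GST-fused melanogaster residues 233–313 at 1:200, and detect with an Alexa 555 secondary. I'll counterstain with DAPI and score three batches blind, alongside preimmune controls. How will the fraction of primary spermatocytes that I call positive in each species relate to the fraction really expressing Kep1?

Your serum first has to recognise the yakuba protein. A polyclonal against 81 residues will usually see several epitopes, and most would have to change for positive cells to fall below detection. With Kep1 well conserved, you might get slightly dimmer staining, but that should barely affect a positive or negative call in these large cells.

The opposite concern is that the melanogaster duplicates could bind the serum if they retain enough of that segment, which preimmune serum would not reveal. To inflate your fraction, though, they would have to stain a substantial population of primary spermatocytes that lack Kep1. Extra signal in cells already expressing it changes nothing, and nothing here points to such a population. The issue does not arise in yakuba. Antibodies against GST are also unlikely to matter, since the usual schistosome tag is distant from fly GSTs, and diffuse background would look different from a nuclear splicing factor.

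I would expect the fraction you call positive to approximate the true fraction in both species, with no major undercount in yakuba. Score nuclear signal above preimmune background in intact spermatocytes. If you see an extra positive population only in melanogaster, check it in kep1 mutant testes before calling it a species difference.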